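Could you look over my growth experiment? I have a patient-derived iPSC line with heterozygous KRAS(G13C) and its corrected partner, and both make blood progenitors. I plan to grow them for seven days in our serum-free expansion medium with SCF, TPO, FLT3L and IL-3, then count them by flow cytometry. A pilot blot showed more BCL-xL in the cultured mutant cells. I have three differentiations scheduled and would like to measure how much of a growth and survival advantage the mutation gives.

Make the cytokines a variable, because they can reverse your answer. In SCF plus FLT3L, these mutants tend to cycle more and die less than wild type. With IL-3 present, expect fewer mutant cells. Mutant RAS may compensate for weak stimulation but cause stress under IL-3, although that is unproven. Your blot describes only the survivors, and BCL-xL can be high in a population that is losing.

1. Sort lineage-negative CD34+CD43+ cells and plate equal numbers. Mutants generate progenitors less efficiently, so unsorted cultures start unequal.
2. Split each genotype into SCF plus FLT3L, the same pair with IL-3, and your full cocktail. Add single cytokines, including IL-3 alone, if cells allow.
3. On day seven, count with beads: cells = viable events × beads added / bead events.
4. Divide mutant yield by wild-type yield in each condition. The key question is whether adding IL-3 pushes this ratio below one. Estimate the shift from your independent differentiations, since no general effect size is established.
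5. Measure EdU incorporation and death separately in lean and rich media. Keep dying cells in the Annexin V/7-AAD and sub-G1 analyses, and check that cycling and death explain the counts.
6. Compare expression after culture, since freshly sorted genotypes look nearly identical. If you add donors, compare within each, because donor background dominates clustering.
7. Choose later media by purpose. Lean medium reveals the mutant advantage, but its poor viability can make drug screens noisy. If you screen in rich medium, normalize each genotype to its own vehicle control.

The evidence is narrow and other labs' results are mixed, so let the arms with and without IL-3 establish the direction in your lines. Report each ratio with its medium, and retest before extending it to primary cells, other alleles or animals.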